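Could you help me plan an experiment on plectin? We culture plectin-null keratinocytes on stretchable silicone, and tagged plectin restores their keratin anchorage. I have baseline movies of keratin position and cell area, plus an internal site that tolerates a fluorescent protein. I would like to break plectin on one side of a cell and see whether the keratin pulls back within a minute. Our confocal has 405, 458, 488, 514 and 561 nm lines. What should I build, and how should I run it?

Join two plectin fragments through AsLOV2-Zdk2, using the V416L variant. This noncovalent pair bears loads of 11 to 16 pN for roughly one to three minutes in darkness and opens under weak blue light. A covalent PhoCl or PhoCl2c insert sounds safer, but tension does not ensure quick release. In talin, these can fail at hundreds of times the intensity, for unknown reasons.

1. Split plectin at your tolerant site. Build N-terminal fragment–mCherry–AsLOV2 and Zdk2–YPet–C-terminal fragment as separate chains.

2. Start with V416L, which rebinds about three times more slowly than wild type, so fewer links reform between pulses. Add wild type if you want to follow recovery, accepting less reliable disruption. Avoid the fast-rebinding I427T.

3. Coexpress the chains in your null cells. Together they must restore anchorage in the dark, and neither should do so alone.

4. Record at 514 and 561 nm. Leave 488 nm off, since it triggers release.

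5. Deliver repeated 458 nm pulses to one side, beginning near 3 mW/cm² with four scan iterations. If the effect is weak, pulse more often, staying below exposures that disturb controls.

6. Give identical light to cells carrying light-insensitive AsLOV2, which combines C450A, L514K, G528A, L531E and N538E. Retraction in these cells points to light damage.

7. Watch for the two colors to separate, and compare keratin position and cell area with baseline. The unlit side should stay anchored.

8. Repeat under stretch, because some linkages matter only when pulled. If the response remains mild, try another split position before concluding that the connection is unnecessary.

The approach has support only from talin and desmoplakin in cultured cells, and it may not suit sustained loads near 20 pN or permanent severing. Check that your rescued cells withstand the intended stretch in darkness before interpreting anything done with light.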